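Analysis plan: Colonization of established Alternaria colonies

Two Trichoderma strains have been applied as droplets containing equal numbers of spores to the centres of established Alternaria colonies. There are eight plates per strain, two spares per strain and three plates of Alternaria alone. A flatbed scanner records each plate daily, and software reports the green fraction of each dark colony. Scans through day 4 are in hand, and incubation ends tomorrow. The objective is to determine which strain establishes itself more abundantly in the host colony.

The primary outcome will be Trichoderma DNA copies per whole Alternaria colony. A scanner gives thin and thick growth the same area and cannot see hyphae running beneath the host. Green fraction will therefore be secondary.

1. After the final scan, we will record sporulation and section the spares vertically to locate the invasion.
2. We will harvest all mycelium within each Alternaria outline, including the overgrowth and the layer against the agar, and leave everything outside. This step matters most, because a plug or shallow scrape can miss patchy or buried growth that no calculation can restore.
3. Each harvest will be weighed, frozen and homogenized separately, and DNA will be extracted from a weighed portion.
4. Absolute qPCR will use Trichoderma-specific primers for a target present once per genome in both strains. The Alternaria-only plates must give no signal, and diluted extracts will be tested to detect inhibition.
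5. Tenfold dilutions of a known standard will be fitted to Cq = a + b × log10(copies). Efficiency, 10^(−1/b) − 1, should be about 90–110%.
6. Copies per reaction will be N = 10^((Cq − a)/b). Copies per colony will be N × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). We will use this total because Trichoderma's share of the DNA also rises when Alternaria declines.
7. We will compare log10 totals with plates as replicates, reporting the mean difference d as a 10^d-fold change with its confidence interval.

Evidence on how far images understate colonization is limited, and the error varies with the host, so no correction factor will be applied to the scans. We will plot copies against green fraction and consult the sections where they disagree. Spores and dead cells contribute DNA, and a higher total will not be treated as proof of parasitism or disease control.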